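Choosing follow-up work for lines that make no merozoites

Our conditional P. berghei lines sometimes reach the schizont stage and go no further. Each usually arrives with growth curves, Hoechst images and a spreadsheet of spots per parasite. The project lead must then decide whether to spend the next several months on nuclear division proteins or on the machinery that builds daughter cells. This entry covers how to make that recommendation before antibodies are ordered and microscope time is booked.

The choice depends chiefly on whether the final nuclear division happened. The spreadsheet cannot settle this, because separated chromosome sets can occupy one nucleus. Reading spots as nuclei can make a nearly complete block look mild and misdirect the project.

1. Smear mutant and control cultures every two hours until after controls mature. This distinguishes delay from arrest.
2. Count nuclear bodies after Giemsa staining, and note merozoite formation separately. This supplies the estimate of nuclear number that the spreadsheet lacks.
3. At the same late time point, incubate an aliquot with Hoechst 33342 for ten minutes at 37°C. Record "Hoechst foci", since these report chromosome segregation.
4. Compare schizont Hoechst histograms and mean intensity by flow cytometry. Incomplete replication could otherwise be mistaken for a later defect.
5. Begin with 100 schizonts per stain and condition in each of three independent experiments. Bin both counts as 2–5, 6–10 and more than 10. P. berghei typically makes 12–13 merozoites, so the top bin generally requires the final division.
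6. Confirm that the stains roughly agree in segmented controls. Each nucleus there holds one genome, so disagreement signals a scoring problem.
7. Compare mutant with control within each stain, then choose the follow-up. When both counts are low, pursue replication if DNA content is low, or segregation if it is normal. With normal DNA and many foci but few Giemsa nuclei, pursue the final nuclear division. Pursue segmentation alone when all three are normal.
8. Report both counts and image the nuclear envelope before committing the budget. The evidence behind this interpretation is thin, and Giemsa can merge crowded nuclei. Until then, describe the pattern as consistent with the proposed arrest.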